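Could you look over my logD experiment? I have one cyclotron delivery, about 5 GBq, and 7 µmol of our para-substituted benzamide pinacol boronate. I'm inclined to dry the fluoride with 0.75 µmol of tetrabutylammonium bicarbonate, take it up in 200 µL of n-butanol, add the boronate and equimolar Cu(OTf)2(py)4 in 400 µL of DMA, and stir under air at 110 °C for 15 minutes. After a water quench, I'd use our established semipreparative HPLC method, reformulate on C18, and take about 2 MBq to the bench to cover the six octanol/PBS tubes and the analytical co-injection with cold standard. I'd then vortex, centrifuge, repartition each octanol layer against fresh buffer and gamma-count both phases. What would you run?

Your labeling has a very wide margin. You need 2 MBq from 5 GBq, so even a 1% isolated yield followed by two hours of decay leaves over 20 MBq. The small bicarbonate charge suits the base-sensitive copper chemistry, and DMA with n-butanol under air is a sensible medium for this boronate. Some fluoride may be lost in drying and transfer, and some precursor may couple with butanol, but neither is likely to threaten the amount you need.

Protodeboronation could give a benzamide that runs close to your product on HPLC. That would matter in a binding assay, but it is invisible to the gamma counter and should be too dilute to affect partitioning. Free fluoride is more relevant, since a trace would inflate the buffer counts and lower the apparent logD. Your HPLC, C18 step and repartitioning already deal with it, while the co-injection checks identity. Repartitioning also washes out much of any ethanol carried over from reformulation.

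The risk I would act on is having too much activity at the counter. If most of the 2 MBq goes into six tubes, each holds roughly 300 kBq, probably mainly in the octanol. That can exceed a well counter's linear range for fluorine-18. The octanol would then be undercounted while the buffer read correctly, giving a low logD with deceptively good agreement between replicates. Whether this happens depends on your instrument and aliquot size, which I don't know.

I would run the synthesis, purification and partitioning as you describe, and size the counted octanol aliquots to stay within the counter's linear range, aiming for about 10 kBq or less if you are unsure of it. Correct for the volume counted from each phase and for decay before taking the ratio.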